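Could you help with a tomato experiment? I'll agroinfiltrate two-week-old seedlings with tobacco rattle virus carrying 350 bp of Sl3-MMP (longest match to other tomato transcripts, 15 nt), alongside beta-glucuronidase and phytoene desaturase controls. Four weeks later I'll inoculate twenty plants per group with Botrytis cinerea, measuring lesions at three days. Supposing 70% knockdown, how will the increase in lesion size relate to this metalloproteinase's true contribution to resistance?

Silencing of related metalloproteinases could exaggerate this gene's role. However, silencing works through small RNAs of 21 to 24 nucleotides and needs extensive pairing. A longest match of 15 nucleotides makes substantial knockdown of relatives unlikely, and they would need to fall considerably to affect lesions.

Residual enzyme matters more. A 70% knockdown leaves roughly 30% of the transcript, silencing is patchy, and infection may induce what remains. If the enzyme is normally in excess, that remainder could supply most of its function. Four weeks is ample for existing protein to be diluted in new leaves, but knockdown should be measured in comparable infected leaves, since bleaching in the phytoene desaturase plants only shows that silencing works.

The virus could itself alter susceptibility, but the beta-glucuronidase group shares that infection, so the effect should largely cancel.

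The increase in lesion size over the beta-glucuronidase control should therefore reflect a real contribution of Sl3-MMP, and will probably underestimate the effect of complete loss. It cannot be scaled up by dividing by 0.7, because transcript level, enzyme activity and lesion growth are not proportional. A small or absent increase would not exclude a role, and measuring the full effect would require a knockout.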